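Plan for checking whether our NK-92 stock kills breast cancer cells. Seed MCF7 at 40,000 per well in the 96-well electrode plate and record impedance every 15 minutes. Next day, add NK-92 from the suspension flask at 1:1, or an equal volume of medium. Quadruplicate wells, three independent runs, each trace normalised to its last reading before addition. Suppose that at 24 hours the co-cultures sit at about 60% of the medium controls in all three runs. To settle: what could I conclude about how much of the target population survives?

Impedance reports how much the cells attached to the electrodes obstruct current. MCF7 cells spread and form junctions, giving a strong signal that falls as they are damaged, round up and detach.

The added NK-92 cells will also settle, and any signal from them would be counted as surviving targets. To turn a true 40% into an apparent 60%, however, they would have to supply a fifth of the signal of a control MCF7 layer. NK-92 cells grow as loose suspension clumps and make little close contact with an uncoated electrode, so at 1:1 their contribution is likely to be a few percent at most. Effector-only wells would confirm this, but hidden killing on that scale is unlikely.

The other consideration is how closely signal follows cell number. At 40,000 per well, the controls may approach confluence, where impedance also reflects junction tightness, and they may continue to grow after addition. Normalisation corrects for differences in starting signal, but it does not separate death from reduced growth or loosened attachment. This limits the precision of the estimate. It is unlikely to explain away a sustained 40% deficit caused by a cytotoxic line, provided that both arms receive the same medium, which is easily arranged by resuspending the effectors in the control medium.

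The reasonable conclusion is that roughly 60% as much attached, viable MCF7 remains at 24 hours as in untreated wells, corresponding to about 40% cytolysis by impedance and supporting that the stock kills these cells. That figure is relative to the time-matched control, so it does not mean that exactly 60% of the original cells survived. A trace falling below its pre-addition value would further support actual loss of targets, and an endpoint viable count would supply an exact number if one is needed.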